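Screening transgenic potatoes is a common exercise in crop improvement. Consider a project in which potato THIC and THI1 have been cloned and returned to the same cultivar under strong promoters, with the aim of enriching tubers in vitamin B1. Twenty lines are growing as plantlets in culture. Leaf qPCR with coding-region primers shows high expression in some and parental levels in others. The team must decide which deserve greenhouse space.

A hasty report would call the lines with parental transcript levels failures, and might discard productive plants. Coding primers measure native and transgenic RNA together. Arabidopsis seedlings carrying both transgenes can show normal totals for both while accumulating over tenfold more free thiamin, apparently because native expression drops. Thiamin pyrophosphate (TPP) represses THIC through a riboswitch, but THI1 can fall without one. This explanation rests on limited, indirect evidence and needs checking in potato.

1. Retain the lines, noting that their transgenes may be active and their thiamin elevated.
2. Collect RNA and metabolite samples from the same plantlets at a fixed hour.
3. Measure each gene's total transcript relative to the parent. Then assay a transcribed region found only in its construct, confirm that the parent is negative, and calibrate to a weak but verified overexpressor. Never subtract across these two scales.
4. Test for compensation by amplifying an untranslated region present only in the native transcript.
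5. Split each metabolite extract and treat half with phosphatase. Use LC–MS/MS to quantify free thiamin, thiamin monophosphate (TMP), TPP, the pyrimidine precursor HMP and the thiazole precursor HET. Treated minus untreated values give the phosphorylated pools.
6. Calculate total B1 as thiamin + TMP + TPP in moles, and check it against thiamin in the treated half. Report free thiamin separately, because it can rise while TPP falls and the total stays level.
7. Advance lines with active transgenes and improved vitamin content. Abundant HET with depleted HMP suggests a shortage of pyrimidine. Absent transgene RNA together with parental metabolite levels suggests silencing.

Finally, repeat the measurements in tubers, since results from leaves may not hold in a storage organ.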